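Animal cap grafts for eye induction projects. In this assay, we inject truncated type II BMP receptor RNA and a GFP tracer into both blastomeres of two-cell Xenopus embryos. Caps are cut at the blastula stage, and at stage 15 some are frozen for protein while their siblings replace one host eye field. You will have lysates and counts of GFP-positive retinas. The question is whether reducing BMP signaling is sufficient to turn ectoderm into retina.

A quick high-dose result can credit BMP alone for retina promoted by simultaneous Activin/Nodal blockade.

1. Inject 0, 30, 60, 125, 250 and 500 pg per cell, because Smad2 can fall before BMP is fully blocked.
2. Blot phospho-Smad1/5/8 and phospho-Smad2, loading 20–75 µg because the latter is faint. Divide loading-normalized signals by control values.
3. Choose the strongest BMP inhibition that leaves phospho-Smad2 within control variation. If no dose qualifies, switch reagents or report dual inhibition.
4. Verify in three clutches, since evidence is limited and differs among laboratories.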